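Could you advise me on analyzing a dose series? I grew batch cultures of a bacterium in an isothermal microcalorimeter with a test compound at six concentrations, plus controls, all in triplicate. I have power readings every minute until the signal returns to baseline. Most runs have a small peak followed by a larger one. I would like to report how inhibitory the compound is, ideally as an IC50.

Assess your two peaks separately, with two parameters apiece. An IC50 from initial growth alone overlooks damage to later metabolism, and can miss changes in maximal rate and affinity that cancel.

Begin by redrawing power P against accumulated heat H. Identify matching phases across doses, discarding transitions and late tails but keeping H cumulative.

Model each phase as P = r0·H·(H0 − H)/(H0 − H + Hf). To fit it, read its peak (Hm, Pm), scan s between 0.5 and 1, and keep the value with the smallest residuals:

- The exhaustion heat is H0 = Hm/s.
- The maximal rate is r0 = (Pm/Hm)·s/(2s − 1).
- The half-saturation constant is Hf = Hm·(1 − s)²/[s(2s − 1)].

If s lands near 0.5, you cannot reliably separate r0 from Hf.

For every phase, report x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Both equal 0.5 without an effect, and a smaller x means poorer apparent affinity. The dose giving y = 0.25 is an IC50 for that phase's growth rate at the nutrient level that half-saturates the control. Label it that way.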